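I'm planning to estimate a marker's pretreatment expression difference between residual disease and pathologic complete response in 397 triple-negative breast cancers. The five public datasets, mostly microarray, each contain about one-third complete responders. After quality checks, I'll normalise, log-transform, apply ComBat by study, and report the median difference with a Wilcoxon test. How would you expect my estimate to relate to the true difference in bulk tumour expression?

I start with what the arrays respond to, which is labelled material hybridising to a probe. That includes the marker's transcript from every cell in the biopsy, plus some background. Stromal and immune content could contribute to a difference, but since the target is bulk expression, that contribution belongs in the answer.

What would I see if there were no true difference? Studies would still have different baselines, and pooling could create a false signal if responders were concentrated in studies that read high or low. Here each has about one-third responders, so study offsets fall almost equally on both groups. Even a full log2 unit between two sets of studies, with a five-point mismatch in how the groups are spread across them, would give only roughly 0.05 units of bias in the mean before correction. I would expect an estimate near zero.

Could ComBat hide a real difference instead? It would if study means partly encoded response, but the same balance prevents that. Removing those means leaves the within-study contrast largely intact, while reducing the between-study spread that would weaken the Wilcoxon test.

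I also wonder about the intensity scale. Background and saturation tend to compress microarray fold changes, and ComBat puts platforms on a shared scale without restoring that lost range. This could hide a marker near the detection floor, but for one comfortably within range it should reduce the magnitude somewhat while preserving direction.

So I expect your estimate to be a reasonable reflection of the true bulk difference, with the right direction for any appreciable effect and probably a somewhat conservative size. With about 130 responders and 265 residual-disease cases, sampling error in the median difference would be roughly 0.13 within-group standard deviations. I would proceed as planned and report it as a difference in normalised log expression.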